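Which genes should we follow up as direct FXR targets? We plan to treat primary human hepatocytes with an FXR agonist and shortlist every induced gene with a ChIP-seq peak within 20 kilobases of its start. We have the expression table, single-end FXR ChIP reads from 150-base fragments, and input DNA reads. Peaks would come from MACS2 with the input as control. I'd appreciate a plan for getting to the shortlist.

A single nearby peak qualifies a gene under your rule, so spurious peaks would promote indirect responders to direct targets. Input is no assurance against this. It expands the MACS2 list some eight times in a human liver FXR dataset at a 0.05 cutoff. Your cultured cells need not behave alike, but a similar expansion could reshape your shortlist.

Before assigning genes, run MACS2 with and without input, both times with `--nomodel --extsize 150 -q 0.05` and all else equal. Filter out blacklisted artifact regions and extract the positions found only with input. If there are few, use the input calls.

Otherwise, examine input depth and score those positions and matched random intervals for the FXR motif. Check lost peaks too, treating those mirrored by input pileups as artifacts. A clear motif excess among the gains supports keeping the input calls. For mostly flat gains with little motif, try a better control first, or the no-control calls cleared of input pileups. Switch if established targets such as ABCB11 remain and the same inspection comes out better.

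Then apply your 20-kilobase rule to the list you have chosen.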